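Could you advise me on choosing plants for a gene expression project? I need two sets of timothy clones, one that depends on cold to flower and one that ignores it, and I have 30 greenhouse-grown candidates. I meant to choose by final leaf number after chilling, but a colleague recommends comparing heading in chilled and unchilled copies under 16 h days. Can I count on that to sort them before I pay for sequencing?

Yes, provided you repeat the run. In greenhouse timothy clones, heading reveals cold responses that leaf counts miss, because leaf number usually stays nearly flat even in plants that cannot head without chilling. A 16 h day also separates accessions better than the alternatives. Nothing flowers at 12 h, and 20 h can let a cold-requiring line head unchilled.

Chill vegetative copies at 6/4 °C in 8 h days, for example for 12 and 15 weeks, and hold controls at 20/15 °C in 12 h days. Move them all together to 16 h days at 20/15 °C and record heading dates for about 100 days. List non-heading plants separately, and do not accept a lengthened stem as flowering.

Include known northern and southern references, and run everything again, since the same treatment can give full heading once and none the next time. Then sequence the clones that head only after chilling against those that head equally quickly and completely without it in both runs, labelling both sets as classified at 16 h.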